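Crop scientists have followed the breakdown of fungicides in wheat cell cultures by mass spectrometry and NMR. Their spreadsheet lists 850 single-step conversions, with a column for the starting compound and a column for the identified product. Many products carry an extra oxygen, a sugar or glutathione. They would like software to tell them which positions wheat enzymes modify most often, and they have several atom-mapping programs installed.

**Question 1: How do records like these come about, and why does that matter?**

Analysts identify the compound and its product but leave out the oxygen, sugar donor or glutathione consumed. The product therefore contains atoms from nowhere. This is probably why RXNMapper sometimes moves an original atom into the new group and reports bond changes that never happened. Its exact-match rate can fall almost a fifth of all records below that of maximum common substructure (MCS) alignment. Begin with MCS. LocalMapper is comparably accurate.

**Question 2: What turns an alignment into a site label?**

Keep single transformations only, leaving out chiral inversions. Standardise tautomers and charges, count heavy atoms, and ask whether either structure contains the other. Pick out glutathione adducts early, as their bond orders may shift, and choose the atom bonded to the incoming sulfur.

If the product is bigger and contains the fungicide, choose atoms with a new neighbour, or the carboxyl carbon in carnitine conjugation.

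If it is smaller and fits inside the fungicide, choose the leaving carbon at the break. Where a heteroatom leaves, choose the neighbour that stays. Hydrolysed esters are labelled at the carbonyl carbon, or at phosphorus or sulfur if inorganic.

The remainder are complex. Use the carbon that held the halogen for oxidative dehalogenation, and atoms with altered charge or hydrogen count for unchanged skeletons. Failing that, relax the MCS and use altered environments, taking both carbons of a hydrolysed epoxide and the carbonyl carbon of a hydrolysed lactone.

Finish by including symmetric equivalents and noting which rule applied.

**Question 3: Will the same mapper ranking hold for wheat?**

That needs checking, since support comes from a single database. Annotate a random n = 1.96²p(1−p)/e² conversions, about 140 for 90% expected accuracy within five points. Tally exact, partial and neighbour-only agreement separately, as lumping them hides spurious sites. Look through the partial ones for relocated atoms. Complex conversions deserve the most manual attention.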